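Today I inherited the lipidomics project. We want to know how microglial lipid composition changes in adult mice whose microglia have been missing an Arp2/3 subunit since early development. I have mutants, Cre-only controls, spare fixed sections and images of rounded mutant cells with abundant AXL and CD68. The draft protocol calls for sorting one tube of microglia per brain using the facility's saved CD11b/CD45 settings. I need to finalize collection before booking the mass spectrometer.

The lipid profile will describe only what reaches the tube, so the gate is my biggest decision. From the images, I am tempted to expect brighter CD45 and CD11b. But that reasoning comes from inflammation. With developmental Arp2/3 loss, cells can gain activation markers while losing identity markers to unequal degrees. I should anticipate a CD45-low band containing one control-like population and another with far less CD11b. The saved settings could send the most changed cells to waste and make the mutants look misleadingly normal.

First, I will run a pilot with both genotypes. I will take live CD45-positive singlets and dump CD3, CD19, Ly6C and Ly6G. I cannot insist on P2RY12 or TMEM119, since they may drop too. I will also avoid CD11b bead enrichment, which could lose dim cells before I see them.

Next, I will view CD11b from background to its brightest values, using a fluorescence-minus-one tube for orientation. If the CD45-low cells divide, I will gate each population and log low/(low + high) for every mouse. I will record both markers' intensities within each gate, since a pooled median hides the division and a small CD45 increase remains possible.

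Then I will collect high and low cells separately and normalize lipid amounts to cell number. Any bulk RNA aliquots will follow the same gates. If we add single-cell sequencing, I will collect all CD45-positive cells and identify them afterward.

Finally, the spare sections can tell me whether CD11b is already reduced before dissociation. I will check IBA1 against nuclear PU.1 in mutants and controls, then score CD11b within IBA1-positive cells, falling back on parenchymal PU.1 if necessary. Different sensitivities mean the tissue and sorter percentages may disagree.

This expectation rests on one knockout model, so my pilot will decide the number of tubes. Neither gate will establish where the cells originated without fate mapping.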